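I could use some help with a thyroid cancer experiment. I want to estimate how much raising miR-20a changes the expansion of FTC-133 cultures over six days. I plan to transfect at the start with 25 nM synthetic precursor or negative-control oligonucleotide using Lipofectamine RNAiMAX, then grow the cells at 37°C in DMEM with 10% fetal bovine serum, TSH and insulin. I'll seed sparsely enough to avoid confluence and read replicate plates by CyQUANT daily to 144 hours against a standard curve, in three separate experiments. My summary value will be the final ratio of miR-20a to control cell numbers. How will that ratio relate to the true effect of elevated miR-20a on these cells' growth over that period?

Let's draw two curves of log cell number against time. The final gap between them is the growth-rate difference accumulated over six days, so we need to ask whether one transfection acts for enough of that time.

If we take a rough doubling time of 30–40 hours, we get four or five divisions, diluting the mimic around 15- to 30-fold. That sounds substantial, but efficient delivery at 25 nM usually starts with a large excess, and small RNAs loaded into Argonaute persist for days. Target proteins also take time to recover. We'd therefore expect activity through most of the assay, perhaps weakening near the end. Even then, the gap already gained remains, because cells returning to the control growth rate give us parallel lines. For illustration, a steady effect giving a ratio of 0.50 over six days would still give about 0.56 if it vanished entirely for the last day. To hide the effect, activity would have to disappear very early, which is unlikely here.

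Could the gap close because the controls hit a ceiling? Sparse seeding prevents a confluence plateau, and the standard curve shows whether CyQUANT remains linear at the highest counts. Since it measures DNA, a change in metabolic activity alone won't masquerade as a change in cell number. The daily readings will also show us any late flattening.

So we can take the final ratio as a reasonable estimate of how this dose of miR-20a changes net expansion over six days, with the control oligonucleotide accounting for the general burden of transfection. It should give the right direction and approximate size, with any late fading pulling it modestly towards one. A ratio of 0.6 would mean about 40% fewer cells than control, reflecting division and survival together. We can run the experiment as planned.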